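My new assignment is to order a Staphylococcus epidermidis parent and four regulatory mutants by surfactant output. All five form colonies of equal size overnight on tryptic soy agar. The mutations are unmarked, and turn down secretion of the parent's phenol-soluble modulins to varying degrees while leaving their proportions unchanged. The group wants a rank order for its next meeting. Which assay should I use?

Most people would first ask whether the mutants simply grow less, but the colonies are the same size.

What gives me pause is that the easy assay, oil misting, reads activity from spread. Any such score can promote a sample merely because its molecules move more freely. Across unrelated staphylococci, halos can put the wrong strain first, probably because poorly soluble modulins hardly leave the colony. That is why those comparisons also need drop spreading of colony extracts.

For that to happen here, the strains would have to release different mixtures. Mine release more or less of one mixture, which is just where halos are suitable.

I'll spot 5 µL of each on 1.5% agar, using three independent cultures, and grow them for 20 hours at 37°C. Then I'll mist, photograph immediately, and rank by halo width alone, counting differences within replicate error as ties.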